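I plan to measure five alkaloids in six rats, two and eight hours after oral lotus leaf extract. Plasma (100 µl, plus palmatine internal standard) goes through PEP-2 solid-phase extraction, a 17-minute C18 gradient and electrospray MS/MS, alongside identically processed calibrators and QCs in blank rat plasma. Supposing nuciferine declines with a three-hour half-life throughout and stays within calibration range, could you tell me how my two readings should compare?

Your samples are six hours apart, which is two half-lives, so the true nuciferine concentration halves twice between them. The readings will follow that decline provided the nuciferine-to-palmatine signal ratio tracks concentration in the same way at both times.

With electrospray, the natural question is whether plasma components that survive extraction could suppress or enhance ionisation. Your calibrators are made in rat plasma and processed identically, so the typical matrix effect is already built into the curve. Any effect peculiar to one rat would largely apply to both of its samples and cancel in their ratio. For example, losing 20% of the signal at both times leaves a fourfold difference intact. To distort your comparison, suppression would have to change substantially between two and eight hours in the same animal, and affect nuciferine differently from palmatine. After solid-phase extraction and a 17-minute gradient, there is little reason to expect that on a scale approaching the decline you are measuring.

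Both concentrations are within the calibration range, so expect ordinary assay scatter, roughly 10–15% or less per reading. Absolute levels may differ considerably among the six rats, which makes each animal's paired readings the useful comparison.

The eight-hour reading should be about one quarter of the two-hour reading, a 75% fall, so 80 ng/ml would become about 20 ng/ml.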